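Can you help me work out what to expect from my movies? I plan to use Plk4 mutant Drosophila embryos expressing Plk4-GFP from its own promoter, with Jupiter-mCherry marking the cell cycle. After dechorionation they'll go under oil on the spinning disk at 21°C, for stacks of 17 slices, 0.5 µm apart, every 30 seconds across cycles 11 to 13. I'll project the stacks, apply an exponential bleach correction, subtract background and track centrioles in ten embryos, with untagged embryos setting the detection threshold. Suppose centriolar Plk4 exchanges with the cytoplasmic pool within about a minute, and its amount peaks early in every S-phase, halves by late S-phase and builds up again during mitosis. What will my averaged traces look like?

I'll start with the tag, since GFP takes time to mature and Plk4 is an unstable protein, so some molecules will be dark. Could that reshape the trace? The fluorescent fraction would have to change substantially within each cycle. But centrioles sample a large cytoplasmic pool every minute or so, and the rises come from recruiting that pool. Bright and dark molecules should come and go together, reducing brightness without introducing a maturation lag.

Next I think about the light. Seventeen slices every 30 seconds will cause some bleaching, but rapid exchange replaces bleached molecules from an embryo much larger than the illuminated volume. An exponential correction could therefore overcorrect a little. Fitted across all three cycles, though, it is a smooth trend that could tilt successive peak heights but hardly create or erase repeated twofold swings. Fitting each cycle separately would be less safe.

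The mounting could matter if dechorionated embryos dried out or became short of oxygen. Standard halocarbon oil limits drying and passes oxygen well, however, and trouble large enough to distort the pattern should be evident as stalled or irregular divisions in the Jupiter channel. I see little reason to expect it here.

So I expect your averaged traces to show three clear oscillations, each peaking in early S-phase, falling to roughly half by late S-phase and climbing again through mitosis. At 21°C, the cycles should last roughly 10 to 20 minutes or a little more, lengthening from 11 to 13, so both your sampling and the exchange are fast enough to follow them. Align embryos cycle by cycle using Jupiter before averaging. The peaks will be slightly rounded, and the troughs may be a little shallow if the dimmest centrioles drop below threshold, but the traces should reflect the real Plk4 cycle.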